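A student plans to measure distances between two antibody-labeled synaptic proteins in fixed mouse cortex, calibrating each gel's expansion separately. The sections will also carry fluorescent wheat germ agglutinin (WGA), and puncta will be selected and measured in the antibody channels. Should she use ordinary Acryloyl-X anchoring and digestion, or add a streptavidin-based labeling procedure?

Variation in swelling is the obvious concern, but individual calibration covers it. More interesting is that a lightly held component must endure a disruptive step, which can make it seem absent. A chemically treated protein complex, for example, can separate during electrophoresis although intact in solution, possibly through a weakened contact.

WGA can likewise leave an expansion gel, probably for lack of lysine anchors. Laboratories differ on this, so retention needs checking whenever a result depends on that stain.

Here no result does. Even complete WGA loss would change neither the puncta selected nor their separation, and antibodies generally anchor adequately. Transferring the WGA pattern to gel-bound streptavidin would preserve an unused channel. She should anchor with Acryloyl-X, gel, digest and expand as usual.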